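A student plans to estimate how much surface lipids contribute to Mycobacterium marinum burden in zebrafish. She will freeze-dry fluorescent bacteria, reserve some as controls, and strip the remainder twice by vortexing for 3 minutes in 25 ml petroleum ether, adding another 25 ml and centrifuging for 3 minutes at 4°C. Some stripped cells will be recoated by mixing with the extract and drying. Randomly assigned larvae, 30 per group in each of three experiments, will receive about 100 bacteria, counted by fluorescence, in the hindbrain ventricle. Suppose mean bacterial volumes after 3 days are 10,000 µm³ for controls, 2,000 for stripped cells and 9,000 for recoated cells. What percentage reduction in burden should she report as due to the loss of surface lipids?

Let's put the three means side by side: 10,000 for controls, 2,000 after stripping and 9,000 after recoating. Stripping lowers burden by 80%, and we need to decide how much of that belongs to the missing lipids.

Our first worry is that solvent and handling injure the bacteria. Dead cells can remain fluorescent, so 100 counted bacteria need not mean 100 live ones, and the controls never meet petroleum ether. But the recoated cells went through the same stripping and still reach 90% of the control burden. Returning lipid cannot revive dead cells, so irreversible damage is a poor explanation for a fivefold drop. The remaining 10% shortfall could reflect slight injury, incomplete recoating or ordinary variation. Freeze-drying is shared by all three groups.

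We might also wonder whether changing the surface changes clumping, so that equal fluorescent counts conceal unequal doses. To produce this pattern, stripped inocula would need to contain several times fewer bacteria than both other groups. Clumping on that scale should be apparent in the size and brightness of the objects she counts, so it is unlikely to explain the result unnoticed.

She should report an approximately 80% reduction in three-day burden on removing petroleum-ether-extractable surface lipids, alongside restoration to 90% of control by recoating. Recoating recovers 7,000 of the 8,000 µm³ lost, and comparing stripped with recoated cells, which matches their solvent exposure, gives a 78% reduction. We reach essentially the same answer either way.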